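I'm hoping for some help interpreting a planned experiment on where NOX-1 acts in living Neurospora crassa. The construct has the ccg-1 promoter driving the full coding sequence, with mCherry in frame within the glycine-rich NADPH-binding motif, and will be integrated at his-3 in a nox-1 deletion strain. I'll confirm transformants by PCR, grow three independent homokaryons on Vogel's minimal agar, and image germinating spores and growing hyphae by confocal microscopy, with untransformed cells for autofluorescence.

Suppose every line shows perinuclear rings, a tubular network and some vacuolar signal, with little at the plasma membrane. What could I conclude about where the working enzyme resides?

The images can locate the working enzyme only if the fusion behaves like NOX-1. A fluorescent protein is often tolerated at a terminus or in a dispensable loop, but this one sits within the glycine-rich NADPH-binding motif. That motif forms a tight turn that cradles the nucleotide's phosphates, where even single substitutions can abolish activity. Inserting roughly 240 residues will almost certainly prevent NADPH binding and may misfold the surrounding domain. Keeping the reading frame does not preserve the site, and the deletion background supplies no other NOX-1.

An inactive enzyme can sometimes localize normally, but that cannot be assumed here. Perinuclear rings and tubules suggest ER, and ER retention followed by vacuolar disposal is just what a misfolded membrane protein would show. The mCherry can fold and fluoresce regardless. Native NOX-1 might also reside in the ER, so the pattern cannot distinguish the two explanations. Agreement among three homokaryons does not help, since all carry the same insertion.

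The vacuolar signal is especially weak evidence, because mCherry tolerates acid and proteases and can persist after its fusion partner is destroyed.

The supportable conclusion is therefore only that an almost certainly inactive fusion gives ER-like and vacuolar fluorescence. It neither places working NOX-1 there nor excludes action at the plasma membrane, and the lines will probably retain the deletion phenotype. The construct should be rebuilt with a linker and a tag away from the cofactor-binding motifs, testing both termini because NOX C termini can also be sensitive, and preferably using the native promoter. A version that restores germling fusion, normal aerial growth and conidiation, and female fertility can then be imaged alongside an ER marker, with an immunoblot to confirm that the fusion is intact.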